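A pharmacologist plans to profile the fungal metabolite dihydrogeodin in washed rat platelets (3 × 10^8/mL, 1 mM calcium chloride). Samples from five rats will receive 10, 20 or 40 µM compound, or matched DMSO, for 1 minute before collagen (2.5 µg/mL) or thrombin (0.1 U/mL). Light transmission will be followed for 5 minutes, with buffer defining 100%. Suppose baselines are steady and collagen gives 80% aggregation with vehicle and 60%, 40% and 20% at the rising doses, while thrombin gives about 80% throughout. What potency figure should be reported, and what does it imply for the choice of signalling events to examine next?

The telling detail is that thrombin still gives 80% aggregation at 40 µM. A falling collagen response alone could mean that the compound damages platelets, but dead or badly injured cells could not activate integrin αIIbβ3 and aggregate fully to thrombin after the same exposure. Lysis would also tend to raise transmission before agonist addition, and the baselines are steady. General toxicity does not explain this inhibition.

Relative to the vehicle response of 80%, the three doses inhibit by 25%, 50% and 75%. The figure to report is therefore an IC50 of about 20 µM against 2.5 µg/mL collagen after 1 minute of preincubation, with a confidence interval from the five rats. Against 0.1 U/mL thrombin, there is no inhibition up to 40 µM.

This selectivity points upstream of the shared final steps of aggregation. Examine the collagen receptor GPVI pathway next, including phosphorylation of Src-family kinases, Syk, LAT and PLCγ2, followed by calcium mobilisation. Also measure thromboxane formation and ADP secretion, since low-dose collagen depends on this amplification much more than thrombin does.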